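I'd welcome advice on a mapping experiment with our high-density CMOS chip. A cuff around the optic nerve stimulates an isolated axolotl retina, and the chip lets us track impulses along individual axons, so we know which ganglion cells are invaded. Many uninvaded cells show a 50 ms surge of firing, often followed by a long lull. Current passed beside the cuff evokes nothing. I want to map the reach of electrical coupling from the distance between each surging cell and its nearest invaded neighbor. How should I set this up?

Make two maps, one for the surge and one for the lull, and remake both under gap-junction blockade. Your chip is excellent at ruling out antidromic invasion, but an uninvaded cell might still become more excitable when the whole nerve is driven. Passing current beside the cuff does not test that possibility. A surge map alone could therefore badly exaggerate the reach of coupling.

Track units with baseline rates over 1 Hz through 100–200 pulses in control solution, then as many in 100 µM meclofenamic acid. Divide responses at 0, 10, 20, 40, 80, 160, 320 and 640 ms. Resample trials to test each interval's rate against the 320 ms prestimulus period, applying Bonferroni correction.

Calculate coupling distances only for responses that the drug removes. If lulls fade while surges remain, the blocker has reached the circuit, and the surges may partly reflect intrinsic excitability. If neither changes, check drug delivery before interpreting anything.

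The intrinsic account has only modest, indirect support, so list leftover coupling, excitatory transmission and efferent input as alternatives.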